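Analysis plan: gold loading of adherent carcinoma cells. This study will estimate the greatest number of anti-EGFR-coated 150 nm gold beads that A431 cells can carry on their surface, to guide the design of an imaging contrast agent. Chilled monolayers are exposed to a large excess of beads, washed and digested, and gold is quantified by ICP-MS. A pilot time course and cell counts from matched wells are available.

Capacity will be estimated from wells given one to five successive 30-minute exposures at 4°C, each with fresh beads. It is defined as the loading, net of identically treated EGFR-negative cells, beyond which another exposure adds nothing. The pilot asymptote will be reported only as an apparent plateau at its dose, because one exposure can stall at roughly half of capacity, perhaps through depletion of a well-binding minority. Since this is unconfirmed for gold beads, a single exposure with the same cumulative dose and time will be included for comparison.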